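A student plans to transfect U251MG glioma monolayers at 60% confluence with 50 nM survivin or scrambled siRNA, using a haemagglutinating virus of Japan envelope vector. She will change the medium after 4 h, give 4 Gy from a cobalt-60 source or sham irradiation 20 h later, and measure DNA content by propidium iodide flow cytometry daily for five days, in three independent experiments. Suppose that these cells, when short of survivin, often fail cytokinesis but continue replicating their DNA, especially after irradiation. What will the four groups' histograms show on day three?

The obvious reading is that survivin depletion will shift the histograms towards higher DNA content. Propidium iodide reports total DNA per cell, so a cell that fails cytokinesis is recorded as 4N, and reaches 8N after replicating again. Here 2N means the line's own G1 content, since U251MG is aneuploid.

The main thing that could undo this reading is another source of high-DNA events. The viral envelope is fusogenic and can join neighbouring cells. However, the scrambled groups receive the same vector for the same 4 h, so fusion would add a shared background and could not explain an excess specific to survivin siRNA. Clumped cells can also mimic polyploidy, but routine pulse-width gating removes most of them. Timing is favourable too, because knockdown usually lasts several days, and with a cycle of roughly a day there is time for a failed division and another S phase, even after a radiation-induced delay.

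On day three, the scrambled, sham-irradiated cells should show a dominant 2N peak, an S-phase region and a smaller 4N peak, with very little beyond it. Scrambled cells given 4 Gy should have largely recovered from their early G2 arrest, perhaps retaining a somewhat larger 4N peak and small polyploid and sub-G1 fractions.

Survivin-depleted, sham-irradiated cells should show a reduced 2N peak, an enlarged 4N peak and a distinct 8N population. Their 4N peak will include cells that failed division as well as ordinary G2/M cells. Depleted, irradiated cells should show the greatest loss of 2N cells and the most signal beyond 4N, with a prominent 8N peak and possibly a tail towards 16N. Sub-G1 material may also rise as some die.

The obvious reading holds: survivin depletion produces polyploidy, and the combined treatment produces the most.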